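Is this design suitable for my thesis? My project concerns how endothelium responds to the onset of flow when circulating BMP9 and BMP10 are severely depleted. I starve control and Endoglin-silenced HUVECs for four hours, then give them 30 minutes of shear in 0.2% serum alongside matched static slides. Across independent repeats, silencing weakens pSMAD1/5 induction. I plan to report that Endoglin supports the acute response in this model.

Yes, it is suitable. Starvation misleads when the result is meant to describe normally supplied vessels, because scarce ligand magnifies the need for Endoglin. That question calls for unstarved cells in 20% serum, sampled early and after a day of flow.

You are studying ligand deficiency itself, so low serum represents the state you care about, and 30 minutes fits your interest in flow onset. Calculate induction over static for each group, compare silenced with control cells across repeats, and report your conclusion with the serum concentration and duration stated.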